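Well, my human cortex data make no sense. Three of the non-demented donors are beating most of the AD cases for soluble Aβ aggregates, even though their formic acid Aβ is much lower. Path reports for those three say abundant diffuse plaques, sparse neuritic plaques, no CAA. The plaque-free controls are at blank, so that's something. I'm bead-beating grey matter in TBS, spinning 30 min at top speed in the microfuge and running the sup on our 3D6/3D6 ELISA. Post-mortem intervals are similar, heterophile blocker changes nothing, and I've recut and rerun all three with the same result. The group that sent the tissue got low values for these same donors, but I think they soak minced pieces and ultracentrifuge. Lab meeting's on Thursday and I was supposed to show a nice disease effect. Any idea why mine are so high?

Your prep is probably turning diffuse plaques into "soluble" aggregates. Bead-beating can break up loose deposits, a microfuge leaves small fragments suspended, and 3D6/3D6 will count them. Dense AD cores may shed less despite holding more Aβ. That would also explain your blank controls and the other group's low values.

Before Thursday, I'd take those three donors, three AD cases and a control through these checks.

- Spin existing supernatants at 100,000 g for an hour, then assay the input, supernatant and resuspended pellet. If the excess pellets, it's large material.
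- Split adjacent tissue between bead-beating and soaking minced pieces in cold TBS for 30 minutes, then spin both identically. High values only after beating would implicate the homogenisation. This works even without an ultracentrifuge.
- Run a dilution series, in case a hook effect is suppressing the AD readings.

If the three stay high after soaking and ultracentrifugation, the difference may be biological or assay-specific, so swap extracts with the other group. 3D6 needs an intact Aβ N-terminus and could under-read truncated material in AD.

For lab meeting, keep all the donors in and plot plaque-free controls, plaque-positive controls and AD separately. Call the readout "TBS-extractable aggregates" and show the formic acid values alongside, with plaque fragmentation as your working explanation.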